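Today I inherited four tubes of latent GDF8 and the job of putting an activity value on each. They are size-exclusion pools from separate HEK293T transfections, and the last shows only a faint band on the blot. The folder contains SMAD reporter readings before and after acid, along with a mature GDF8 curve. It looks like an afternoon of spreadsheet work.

But nothing here identifies the ligand. Acid-activated host material could give these same curves, and tube four worries me most. I need empty-vector medium, purified, concentrated and acidified to match.

I'll rerun everything below saturation with and without 100 nM GASP1, the selective antagonist, making sure it shuts off comparable standard. Each label gets (equivalents without − equivalents with) × dilution, interpolating before I subtract. The resistant part should look like my mock, and if it dominates I'll repurify. I also want blockable activity without acid, so I'll transfect reporters with the protease TLL2 a day ahead.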